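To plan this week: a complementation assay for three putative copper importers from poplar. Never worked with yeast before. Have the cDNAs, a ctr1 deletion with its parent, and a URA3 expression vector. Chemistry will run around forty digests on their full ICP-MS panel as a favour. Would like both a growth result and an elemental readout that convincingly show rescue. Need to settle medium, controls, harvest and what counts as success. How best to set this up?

I'd test growth on glycerol/ethanol, which needs copper for respiration, and measure copper in glucose cultures, where every strain grows. Allow three weeks.

1. Confirm that the mutant fails on YPEG (2% ethanol, 3% glycerol). Active CTR3 can mask ctr1, though S288C derivatives generally lack it.

2. Clone the untagged cDNAs and yeast CTR1 behind a constitutive promoter. Transform by lithium acetate/PEG and select on glucose SC minus uracil for three days at 30°C.

3. Keep three transformants each of six strains: parent with empty vector, and mutant with empty vector, CTR1 or each candidate.

4. Spot 5 µL of washed tenfold dilutions from OD600 1 onto selective glucose, YPEG, and YPEG with 10 or 100 µM copper sulfate. Read at three to seven days. High copper should rescue everything, so discard transformants that fail there as likely respiratory mutants.

5. Grow 50 mL selective cultures with and without 1 µM added copper to OD 0.8, or as piloted below. Wash twice in cold 1 mM EDTA and once in ultrapure water, dry and weigh. That gives 36 digests, plus three blanks and a reference material.

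Request molybdenum too. In synthetic medium, ctr1 can show normal copper but high Mo, probably through impaired iron uptake. This may depend on conditions, so ask for extra digests to pilot parent and mutant at OD 0.8 and after glucose runs out, then choose your harvest.

Success means better growth and more copper per dry weight than the empty vector mutant across all three transformants. If copper doesn't separate your controls, Mo returning to parental levels supports rescue indirectly. Iron may recover too, since its uptake needs copper. For negatives, check localisation with GFP, as plant transporters often stall inside yeast.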